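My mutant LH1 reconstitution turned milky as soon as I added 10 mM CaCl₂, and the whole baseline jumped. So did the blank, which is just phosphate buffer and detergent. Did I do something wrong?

That's almost certainly calcium phosphate, which precipitates readily when 10 mM calcium meets phosphate buffer near neutral pH. The particles scatter light and lift the whole baseline. It's an easy mistake to make, and your blank shows that you needn't blame the mutant.

For the next attempt:

- Switch to 20 mM HEPES or MOPS at the same pH and detergent concentration. Tris also works, but its pH rises when you chill it. Leave extra salt out of the buffer, since it may suppress a weak mutant's assembly and make calcium look essential, even when wild type is fine.
- Replace the phosphate in your detergent and polypeptide stocks too, since even a millimolar or so of carryover can cause haze.
- Test the new blank with 10 mM CaCl₂ for the full incubation time, at your working temperature. It should stay clear, with a flat baseline.
- Add calcium from a 1 M stock (10 µL per mL), because diluting the detergent can drive LH1 assembly by itself.
- Run wild type and a calcium-free sample in the new buffer. A separate 30 mM NaCl control will show whether any change is just ionic strength.

To confirm the cause, add pH 8 EDTA to about 20 mM to the milky blank, which should clear it.

I'd start a fresh sample and disregard the cloudy spectra, since the scattering won't subtract reliably and the free calcium concentration is unknown. If the mutant is scarce, microfuge it for five minutes and scan the supernatant. If the color stays in solution, exchange it into the new buffer with detergent and reuse it for a trial run. If the pellet is colored, dissolve it with EDTA in detergent buffer before exchanging.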